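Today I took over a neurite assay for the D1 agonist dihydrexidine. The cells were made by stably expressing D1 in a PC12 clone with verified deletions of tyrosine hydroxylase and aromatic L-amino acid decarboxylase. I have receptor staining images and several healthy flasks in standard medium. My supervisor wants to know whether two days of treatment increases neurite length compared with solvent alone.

D1 in ordinary PC12 cells would worry me, because their own dopamine apparently triggers outgrowth. That calls for an antagonist during culture, then washout and reserpine during testing. But this clone lacks both enzymes of dopamine synthesis, so it has no supply to stimulate itself with.

I'll go ahead in standard medium, plating on collagen and giving replicate wells dihydrexidine or matched solvent. At 48 hours I'll measure neurite length per cell, blind to treatment, and report treated minus solvent across independent cultures.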